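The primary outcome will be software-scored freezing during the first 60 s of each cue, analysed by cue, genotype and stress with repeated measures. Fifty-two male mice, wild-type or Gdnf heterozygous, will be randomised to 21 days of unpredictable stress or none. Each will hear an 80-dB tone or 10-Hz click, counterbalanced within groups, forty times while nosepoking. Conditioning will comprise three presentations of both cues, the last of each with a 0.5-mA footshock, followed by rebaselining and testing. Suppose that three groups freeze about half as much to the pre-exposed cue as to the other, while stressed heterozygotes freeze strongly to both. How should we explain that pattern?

Weaker freezing to the pre-exposed cue indicates latent inhibition. Could unlearned freezing to the less familiar sound produce this pattern instead? Both sounds are moderate, and both will have been heard three times before testing, so any novelty response should be small beside shock-conditioned freezing. Novelty would also favour the non-pre-exposed cue, whereas what distinguishes the stressed heterozygotes is strong freezing to a sound already heard forty times without consequence. Given a supporting cue × genotype × stress interaction, we will conclude that reduced Gdnf dosage and chronic stress together disrupt latent inhibition, although it survives either alone.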